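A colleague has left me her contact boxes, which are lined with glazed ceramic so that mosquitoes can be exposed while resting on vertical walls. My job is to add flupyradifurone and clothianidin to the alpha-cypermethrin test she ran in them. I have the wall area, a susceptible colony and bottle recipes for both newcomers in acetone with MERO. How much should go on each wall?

These walls are effectively tiles. Matching bottle doses by area suits her plain-acetone pyrethroid, but my two compounds could need roughly 10–200 times more, leaving susceptible insects looking resistant. I must choose the MERO concentration before any dose, because clothianidin is much more sensitive to it on glaze than in bottles. I'll try 2000 ppm, check survival with MERO alone, and hold it constant while testing the colony from 500 down to about 0.006 mg/m² in fivefold steps. Those ranges are poorly established, so I'll repeat everything in independently coated boxes.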